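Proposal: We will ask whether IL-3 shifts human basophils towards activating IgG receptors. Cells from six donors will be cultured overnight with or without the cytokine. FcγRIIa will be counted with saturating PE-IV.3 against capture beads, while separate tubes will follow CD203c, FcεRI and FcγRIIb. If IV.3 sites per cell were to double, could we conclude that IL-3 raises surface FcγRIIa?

Review: The inference assigns a change in one antibody's signal to one protein, on a cell that also carries a much more plentiful relative. At concentrations high enough to fill its favoured target, an antibody may bind part of the related population too. A change in either protein then moves the reading.

IV.3 prefers FcγRIIa, but at saturation it can also bind FcγRIIb. Resting basophils have very roughly 8,000 sites of the first and 95,000 of the second. If, for illustration, a tenth of IIb were bound, it would supply over half the signal. A rise in the inhibitory receptor could thus be published as a rise in the activating one, so doubling alone would not establish your claim.

Please block IIb in every IIa tube, treated and untreated, since a single pilot cannot cover a receptor whose level may change. Chill the washed cells in azide buffer and add a validated Fc block, such as Human TruStain FcX. Give them 10 µg/mL of unlabeled 2B6, as the aglycosylated N297Q variant, for about 15 minutes, then add IV.3 without washing. Leave 2B6 out of the tubes that measure IIb. Because laboratories differ on this cross-reaction, also compare blocked and unblocked cells from the donors' blood. B cells should lose nearly all their IV.3 staining, and monocytes almost none.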